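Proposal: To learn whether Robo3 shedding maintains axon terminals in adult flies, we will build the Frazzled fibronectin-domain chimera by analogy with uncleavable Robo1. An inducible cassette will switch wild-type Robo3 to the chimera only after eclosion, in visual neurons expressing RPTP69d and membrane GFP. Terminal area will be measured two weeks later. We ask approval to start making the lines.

Review: Many readers will fear developmental defects, but switching after eclosion excludes them. What remains untested is the premise that rebuilding a sizeable region changes just one property. Protein domains commonly hold more than one job, and an experimenter can't choose which ones an edit disturbs. When the bacterial enzyme ThsA is expressed in leaves, for example, mutations intended only to stop it sensing its signal turn it on, possibly because the sensor doubles as a brake.

In Robo3, the second job is association with RPTP69d, which helps put the receptor on the cell surface. If terminals deteriorated for want of that help, the authors would conclude, mistakenly, that maintenance requires shedding.

I can't approve this construct. Its behaviour in flies is unknown, but in cultured cells it is cleaved like wild type, fails to co-precipitate RPTP69d, and gains no surface expression from it. The authors should establish where Robo3 itself is cut, using distinct tags at its two ends, and try several small edits that retain the native fibronectin domains where possible. A usable candidate should release less ectodomain, bind both Slit and RPTP69d, and show the normal RPTP69d response in surface biotinylation. If none separates cleavage from partner binding, they should not assign its phenotype to shedding alone.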